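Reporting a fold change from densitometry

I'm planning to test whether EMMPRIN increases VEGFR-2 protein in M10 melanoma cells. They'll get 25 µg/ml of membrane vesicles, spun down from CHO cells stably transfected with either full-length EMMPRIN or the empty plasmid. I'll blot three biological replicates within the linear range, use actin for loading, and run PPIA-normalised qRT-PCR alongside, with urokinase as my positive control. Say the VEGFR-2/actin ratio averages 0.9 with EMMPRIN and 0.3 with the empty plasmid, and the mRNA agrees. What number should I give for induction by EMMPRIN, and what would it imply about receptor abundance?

The comparison is 0.9 divided by 0.3. Antibody affinity and exposure make each ratio arbitrary, but those factors cancel for samples measured together within the linear range.

One possible imbalance is material carried by the vesicles. Both groups receive the same dose from CHO cells, so general vesicle effects should largely cancel, although EMMPRIN expression could alter the cargo somewhat. Direct delivery of VEGFR-2 is an unlikely explanation, since CHO cells express little of it and the recipient cells' mRNA also rises.

Vesicle actin or a change in cellular actin could distort the denominator. However, actin would have to fall by two thirds relative to the control to create the whole result. That is implausible with equal loading, and the agreeing mRNA uses an independent reference.

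The number to report is a threefold induction, equivalent to a 200% increase, relative to empty-plasmid vesicles, with the spread across the three replicates. It implies that M10 cells given EMMPRIN-bearing vesicles contain about three times as much total VEGFR-2 relative to actin, consistent with increased transcript abundance. It does not give receptor copies per cell or the amount at the surface, and 0.9 does not mean that the receptor is nearly as abundant as actin.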